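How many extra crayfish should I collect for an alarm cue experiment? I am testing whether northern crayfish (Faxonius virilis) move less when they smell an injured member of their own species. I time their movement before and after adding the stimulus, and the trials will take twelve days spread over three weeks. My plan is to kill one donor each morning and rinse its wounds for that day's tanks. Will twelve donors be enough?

Three will do. Daily donors cost four times as many animals and confound donor with day. Wound rinse stays active for about a month at −20°C, even when subsequently diluted to one donor per 10 L.

In one session, flush each killed donor's cuts with 100 mL of water in total. Filter, pool and immediately freeze daily portions. Thaw one each morning, dilute tenfold, and give 20 mL per 10 L of tank water within 3.5 hours. Labs report mixed results with freezing, so check yours against water controls throughout.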